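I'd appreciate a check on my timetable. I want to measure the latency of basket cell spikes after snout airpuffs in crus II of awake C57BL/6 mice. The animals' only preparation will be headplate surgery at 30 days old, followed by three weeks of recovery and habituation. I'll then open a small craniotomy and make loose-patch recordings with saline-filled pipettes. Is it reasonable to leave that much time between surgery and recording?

The usual three-week wait has a flaw when interneurons are labeled with AAV2/1-hSyn-D3cpv: near the injection, they are usable only until about day 6, and then visibly bleb and die. Your mice receive no virus and express no indicator, so that deadline does not apply. You have no reason to record early, pretreat with mannitol or run a viral dilution pilot.

Keep your three weeks of recovery and habituation. Apply your normal criteria for stable recordings, and measure spike latency from the puff's arrival across repeated awake trials, as planned.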